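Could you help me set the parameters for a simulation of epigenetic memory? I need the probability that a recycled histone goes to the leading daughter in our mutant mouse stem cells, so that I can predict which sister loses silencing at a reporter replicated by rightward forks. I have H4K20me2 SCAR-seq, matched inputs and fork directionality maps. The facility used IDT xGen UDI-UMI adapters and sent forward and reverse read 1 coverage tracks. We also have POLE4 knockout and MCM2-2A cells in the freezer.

A quick fit to (F − R)/(F + R) would probably predict loss of silencing in the wrong sister. Your adapters are reported to yield reads complementary to nascent DNA, which would turn a leading-strand probability p into 1 − p without worsening the fit. I would proceed as follows.

1. Ask the facility whether the forward (F) and reverse (R) tracks retain their alignment labels or have already been exchanged.
2. For unexchanged tracks, normalise, subtract input and calculate P = (R − F)/(R + F).
3. Thaw the control lines and profile H4K20me2 through the same facility. MCM2-2A should lean strongly towards leading, and the POLE4 knockout moderately towards lagging. Reverse your sign if they come out mirrored. This step matters most, because the adapter report lacks a direct comparison.
4. Where forks move almost entirely rightward, estimate p as (1 + P)/2. Mixed fork directions pull this estimate towards one half.
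5. Treat total recycling efficiency as a separate parameter, measured by ChOR-seq with spike-ins, because partition cannot tell you how many histones were lost.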